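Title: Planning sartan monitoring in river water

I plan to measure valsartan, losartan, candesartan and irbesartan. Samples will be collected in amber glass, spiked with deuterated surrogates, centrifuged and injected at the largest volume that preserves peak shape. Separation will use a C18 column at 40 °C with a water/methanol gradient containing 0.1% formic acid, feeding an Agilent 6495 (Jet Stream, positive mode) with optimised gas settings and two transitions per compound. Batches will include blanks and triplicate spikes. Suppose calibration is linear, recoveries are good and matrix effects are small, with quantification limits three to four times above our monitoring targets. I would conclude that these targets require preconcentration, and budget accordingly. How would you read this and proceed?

A shortfall of three to four times is modest, so the question is whether direct injection has any inexpensive sensitivity left. Good recoveries argue against losses to glass or pelleted solids, and small matrix effects mean cleanup would restore little signal. Injection volume is already at its limit and the source gases are optimised, so neither is likely to close the gap.

The mobile phase, however, has not been varied. Formic acid is a conventional choice, but it does not necessarily give the best electrospray response. Sartans carry both basic sites and acidic tetrazole groups, and their protonated ion yield depends on droplet chemistry and competition from sodium adducts. Dilute ammonium fluoride can increase response for some compounds even in positive mode, and a severalfold gain on a Jet Stream source is plausible. The existing validation would not reveal this opportunity, because standards and samples share the same eluent and would be equally handicapped.

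Changing the additive has its own risks. The higher pH could shift retention and worsen large-volume peak shape, particularly for valsartan and candesartan, and background could rise along with signal. Any benefit must therefore be judged from quantification limits in river water, using both transitions. Fluoride also requires a compatible column and should be kept apart from acidic eluents and waste to avoid forming hydrogen fluoride.

The results show that this formic acid method misses the targets, but concluding that preconcentration is required risks an unnecessary expense. Before budgeting, run one comparison using roughly 0.5 to 1 mM ammonium fluoride in place of formic acid, with river water spiked at the targets. Budget for preconcentration only if compounds still fall short. Success for all four is uncertain, but the test is very likely worth its small cost.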